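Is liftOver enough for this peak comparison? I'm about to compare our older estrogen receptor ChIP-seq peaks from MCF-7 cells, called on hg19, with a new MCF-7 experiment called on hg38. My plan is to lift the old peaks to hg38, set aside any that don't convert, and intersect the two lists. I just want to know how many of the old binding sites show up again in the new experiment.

Yes, ordinary liftOver is the right tool. A second alignment source matters when you compare species and want to count or analyze peaks with no alignable sequence in the other genome. In that setting, a multispecies alignment can place peaks that liftOver leaves out. Your hg19 and hg38 files describe two assemblies of the human genome, and you are only converting coordinates between them.

Download the hg19ToHg38 chain file from UCSC and run it with the default settings:

`liftOver old_peaks.bed hg19ToHg38.over.chain.gz old_hg38.bed unmapped.bed`

If your input is in narrowPeak format, first reduce it to the chromosome, start, end and name columns. Then find the converted peaks that overlap the new set:

`bedtools intersect -u -a old_hg38.bed -b new_peaks.bed`

The `-u` option reports each old peak once, even if it touches several new ones. In your methods, give the chain file and the number of peaks that did not convert. Divide the number of overlapping peaks by the number successfully converted, and report that as the share of old sites seen again.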